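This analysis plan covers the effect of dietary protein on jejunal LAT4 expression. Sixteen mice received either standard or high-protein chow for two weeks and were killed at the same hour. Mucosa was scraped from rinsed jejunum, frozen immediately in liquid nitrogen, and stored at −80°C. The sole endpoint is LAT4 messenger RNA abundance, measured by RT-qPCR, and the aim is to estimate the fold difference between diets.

We will extract RNA directly from the frozen scrapings, homogenizing them in denaturing reagent before they thaw. Washed villi released with cold EDTA would be needed for LAT4 immunoblots, because scraping probably exposes the protein to digestive proteases. Those enzymes do not digest transcripts, so the existing material suits our endpoint. After routine RNA integrity checks, we will subtract the mean Ct of validated reference genes from each mouse's LAT4 Ct, compare these values between diets, and report the fold difference as 2^(−ΔΔCt) with a confidence interval.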